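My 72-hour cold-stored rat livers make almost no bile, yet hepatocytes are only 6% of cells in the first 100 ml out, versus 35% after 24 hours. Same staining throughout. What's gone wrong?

Probably nothing has gone wrong with the staining. After 72 hours, a rat liver is severely injured, as the bile suggests, but it sheds most of its intact hepatocytes later in perfusion, so the first 100 ml can rank injury backwards. Why is uncertain: cells loosened during storage may break up and fall into the debris gate, or detachment may need sustained flow.

Next time, divert that 100 ml, recirculate about 400 ml for three hours, and sample the mixed reservoir before any fresh flush. Keep duration, temperature and pressure limits constant. At about 21°C, the 72-hour group should then read highest. At other temperatures, confirm the order with fresh, 24-hour and 72-hour livers.

For now, the quickest check is ALT or AST in any saved supernatant, alongside your existing files with the scatter and viability gates removed. Higher enzymes and more debris at 72 hours support lysis. Similar or higher hepatocyte numbers among many more total cells indicate dilution, though endothelial cells emerge too late to cause it. If that's inconclusive, H&E sections from several lobes should show whether damaged cells stayed in place.

If counts stay low, add counting beads to an unwashed aliquot with a nuclear stain, and examine a drop with trypan blue before and after spinning. If cells vanish during preparation, use 50 to 100 g for five minutes and wide-bore tips. Poor reflow could also leave damaged regions unwashed, so if you see patchy colour and high portal pressure, check for air and raise flow gradually.

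Report cells per gram of liver alongside percentages, enzymes and bile, since total cell release also changes with injury.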